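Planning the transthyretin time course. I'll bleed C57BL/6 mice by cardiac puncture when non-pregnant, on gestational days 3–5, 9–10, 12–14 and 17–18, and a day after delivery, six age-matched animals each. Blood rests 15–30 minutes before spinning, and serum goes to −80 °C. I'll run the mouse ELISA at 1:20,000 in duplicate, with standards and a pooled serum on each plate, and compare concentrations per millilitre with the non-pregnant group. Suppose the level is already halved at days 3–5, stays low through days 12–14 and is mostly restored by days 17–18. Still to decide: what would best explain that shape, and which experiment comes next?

The obvious reading is that early pregnancy turns down transthyretin production in the liver, which supplies most of the serum protein, and that this suppression lifts near term. Transthyretin turns over quickly, with a half-life of very roughly a day or less in rodents, so reduced synthesis could halve it by days 3–5. Implantation is only beginning then and there is no placenta, which points to a maternal signal. Ovarian hormones and the inflammatory response to mating are both candidates, since transthyretin is a negative acute-phase protein.

Because I'm measuring per millilitre, plasma expansion could lower the concentration without any change in production. To explain this result, though, plasma volume would have to double within about four days of mating. In mice the expansion comes mainly in the second half of pregnancy and is greatest near term, just when transthyretin is recovering. Dilution may contribute a little at days 12–14 and understate the late rebound, but both its size and its timing are wrong for producing this curve.

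The fall therefore reflects a real loss of circulating transthyretin. Reduced synthesis is the leading explanation, although serum concentrations alone cannot separate it from faster clearance or tissue uptake.

The next experiment is to measure liver Ttr mRNA and protein at the same stages, so I'll freeze liver from these animals at each bleed. Lower mRNA that recovers with the serum level would support regulation of synthesis, while unchanged liver expression would direct me towards secretion, clearance or uterine uptake. I'll also add females mated to vasectomised males and sampled at days 3–5. An equal fall in those pseudopregnant mice would show that mating and the hormonal state it induces are sufficient without embryos.

My working explanation is early, maternally driven suppression of liver synthesis that is released in late gestation.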